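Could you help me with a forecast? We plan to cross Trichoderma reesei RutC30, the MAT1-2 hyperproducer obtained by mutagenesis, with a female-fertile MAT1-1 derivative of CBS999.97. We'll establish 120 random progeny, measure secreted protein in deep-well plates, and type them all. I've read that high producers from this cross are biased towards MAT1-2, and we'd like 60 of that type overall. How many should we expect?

Expect your count to depend on two filters that come between meiosis and any published remark. Only some offspring live to be scored, and only some of those are then singled out as good performers. When a parent carries a lot of genetic damage, the first filter can shift allele frequencies well away from a half. A type can then be favoured by the second filter and still be a minority throughout.

In your cross, germination and purification are the first filter, and ranking by secretion is the second. MAT1-2 makes up only about a quarter of viable progeny, possibly because RutC30's rearrangements kill some spores, though that is unproven. It is commoner among the best secretors, but even there it's only about a third. Reading "bias" as "majority" would have you expecting more than 60, when you'll get about 32, give or take ten.

Plan from the frequency in the whole unselected population, about 0.27, since this pair doesn't segregate 1:1 even with random picking. Sixty MAT1-2 progeny take about 222 viable isolates on average, and 265 for 95% assurance. Because the estimate rests on few crosses, a cautious budget uses 0.22 and about 330 isolates. Divide by your establishment rate to get the number of germlings, and measure the fraction afresh if you change either parent.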